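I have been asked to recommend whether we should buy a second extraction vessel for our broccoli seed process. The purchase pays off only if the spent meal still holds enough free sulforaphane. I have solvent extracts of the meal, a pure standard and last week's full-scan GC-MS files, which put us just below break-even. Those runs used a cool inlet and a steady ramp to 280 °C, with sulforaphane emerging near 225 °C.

The purchase depends on that concentration, and the elution temperature makes me doubt it. Sulforaphane can turn into 3-butenyl isothiocyanate during minutes in a hot column, which a cool inlet cannot prevent. I cannot assume that standards and extracts lost equal fractions.

First I will plot m/z 113 across the entire standard run. A small early product peak would only clear the inlet. Column loss would show as a broad hump with the product's spectrum just ahead of sulforaphane.

Next I will rerun with the oven parked at 150 °C until sulforaphane is completely out, and only then heat to 280 °C. The inlet can sit at 225 °C with a 20:1 split and the transfer line at 280 °C, since exposure there is brief. Once the standard shows no hump, I want the product below 1% of the two compounds' combined area.

Column loss is poorly quantified and may vary between instruments, so I cannot simply correct the old numbers. I will compare both programs against an internal standard, recalibrate, and cost the vessel from fresh measurements.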